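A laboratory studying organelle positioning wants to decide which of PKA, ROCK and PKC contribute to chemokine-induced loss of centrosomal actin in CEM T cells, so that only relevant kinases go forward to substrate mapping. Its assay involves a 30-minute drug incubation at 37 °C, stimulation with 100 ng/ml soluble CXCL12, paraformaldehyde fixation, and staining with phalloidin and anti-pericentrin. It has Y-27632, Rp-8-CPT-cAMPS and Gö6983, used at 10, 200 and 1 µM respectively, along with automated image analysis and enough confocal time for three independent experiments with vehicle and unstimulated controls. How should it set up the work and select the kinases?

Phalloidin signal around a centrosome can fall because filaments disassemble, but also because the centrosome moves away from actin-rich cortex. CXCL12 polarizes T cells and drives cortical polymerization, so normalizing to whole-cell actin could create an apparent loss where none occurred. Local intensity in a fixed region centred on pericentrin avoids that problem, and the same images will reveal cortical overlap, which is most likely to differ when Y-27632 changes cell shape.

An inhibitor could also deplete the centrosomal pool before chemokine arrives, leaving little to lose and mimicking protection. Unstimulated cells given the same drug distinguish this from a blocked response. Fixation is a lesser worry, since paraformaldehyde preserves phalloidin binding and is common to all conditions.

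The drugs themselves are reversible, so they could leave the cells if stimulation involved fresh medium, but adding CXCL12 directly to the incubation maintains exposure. Continued exposure does not guarantee continued inhibition, so it matters what each drug competes with and whether stimulation changes that competitor. Y-27632 and Gö6983 compete with ATP, which should stay fairly steady. Rp-8-CPT-cAMPS competes with cAMP, the very messenger likely to rise if the chemokine recruits PKA. Whether it rises here is not established, but a strong stimulus could overcome the antagonist and make a relevant kinase look dispensable.

The laboratory should first titrate CXCL12 downward to find a dose, perhaps 25 to 30 ng/ml, that still gives clear actin loss. All three experiments should then test vehicle and each drug at that dose and at 100 ng/ml, comparing local phalloidin intensity with the same treatment's unstimulated value.

Consistent protection at either dose, including partial protection, sends a kinase forward provisionally, provided the resting pool was not already depleted. An intact response lowers the priority of ROCK or PKC, but failure of the cAMP analogue at 100 ng/ml is no ground for excluding PKA.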